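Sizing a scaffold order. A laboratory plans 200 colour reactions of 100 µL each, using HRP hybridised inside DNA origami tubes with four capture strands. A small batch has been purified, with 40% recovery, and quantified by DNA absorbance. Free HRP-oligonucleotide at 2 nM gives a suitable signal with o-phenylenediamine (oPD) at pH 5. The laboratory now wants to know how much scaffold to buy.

Measure activity before ordering, because DNA absorbance cannot predict it. Tubes at pH 5 can be fivefold slower than free conjugate with oPD, and slower still with TMB, while well-loaded closed cages can approach tenfold faster turnover with ABTS at pH 7.5. This disagreement remains unexplained. In your own buffer and substrate, determine r, the initial rate per mole of origami divided by that of free conjugate. The order is (2/r) × 100 × 200 / 1000 / 0.4 pmol, plus pilots and repeats. If r were 0.2, 100 pmol would become 500.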